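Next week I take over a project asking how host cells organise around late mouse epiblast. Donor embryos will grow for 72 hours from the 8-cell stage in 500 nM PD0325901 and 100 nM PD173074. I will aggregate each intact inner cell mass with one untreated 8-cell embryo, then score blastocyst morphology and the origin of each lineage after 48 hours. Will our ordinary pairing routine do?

Late inner cell masses cause trouble when their endoderm layer points away from the host, because it stays on the surface and the blastocyst forms abnormally. That is why untreated ones need turning. Mine will grow in MEK and FGF receptor inhibitors, so they will consist only of epiblast and have no endoderm face to misplace. Such masses reliably give normal-looking blastocysts, with the host supplying the endoderm. My experiment ends at that stage, so I will pair them as usual, whichever way they land.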